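The red line on a rapid test strip can fade when more gold-labelled antibody is added. If the same antibody serves for labelling and capture, the labelled copies probably fill the target's sites before it reaches the line. Whatever occupies a limited set of sites excludes their intended user.

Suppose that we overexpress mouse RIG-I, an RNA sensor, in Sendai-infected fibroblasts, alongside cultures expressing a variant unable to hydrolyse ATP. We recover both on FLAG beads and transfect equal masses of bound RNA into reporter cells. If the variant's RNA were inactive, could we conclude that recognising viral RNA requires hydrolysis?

Here too, two binders want the same sites. Host RNA corresponds to the labelled antibody, and viral RNA to the capture line. Hydrolysis releases RIG-I from host duplexes, so a variant quite capable of recognition could be occupied elsewhere and wrongly judged blind.

With overexpressed human RIG-I, losing hydrolysis leaves the recovered RNA essentially non-stimulatory, probably for this reason. Suspect the same of the mouse protein, and withhold the conclusion. Compare 28S:18S ribosomal RNA ratios in inputs and pulldowns, since trapping on ribosomes should enrich 28S. Then offer the purified variant triphosphate RNA with ATP, with and without ribosomes. If it is merely being diverted, it should bind well until the ribosomes are added.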